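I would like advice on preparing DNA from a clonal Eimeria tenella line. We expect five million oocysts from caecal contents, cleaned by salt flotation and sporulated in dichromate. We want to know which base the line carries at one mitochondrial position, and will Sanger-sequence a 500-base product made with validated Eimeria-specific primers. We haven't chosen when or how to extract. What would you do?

Your extract will be named after one organism although it comes from a mixture. Whenever other sources add to a total, the target's share is smaller than the label implies. For shotgun sequencing this is serious: newly harvested oocysts can give hardly any parasite reads, and about five weeks in dichromate at room temperature helps greatly, probably because chicken and bacterial DNA decays.

To spoil an answer, though, that extra DNA has to be counted or read. It may well dominate your tube, but your primers select the parasite, and each sporulated oocyst supplies roughly two thousand mitochondrial templates. The base at your position is the same whatever surrounds them.

Extract as soon as sporulation finishes, at about day three. Wash out the dichromate, break the oocysts with 0.5 mm glass beads, starting with three 30-second bursts, then purify, amplify and sequence as usual.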